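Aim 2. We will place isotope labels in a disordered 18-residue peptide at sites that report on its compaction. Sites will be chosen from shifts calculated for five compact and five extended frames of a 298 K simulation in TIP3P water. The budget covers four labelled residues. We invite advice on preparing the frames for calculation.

Review. Each average rests on very few samples, all carrying surroundings that change rapidly in life. Accidents of sampling then survive a subtraction, whereas a shared bias drops out. Here each frame holds its own arrangement of water, and carrying that into DFT could blur the states until good labelling sites look useless.

I recommend continuum solvent alone, despite its low amide proton shifts. Relax each frame with PM7 inside its frozen first shell, delete the waters, and use COSMO (ε = 78.4). Run UCBShift-X and SPARTA+ first, since these cheap predictors can discriminate at least as well as DFT. Screen every nucleus, as atom type is no guide, and shortlist those whose means differ by over 3.29 pooled standard deviations. Experience with explicit water varies among labs, so compare that ratio with and without it for a few residues before ordering labels.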